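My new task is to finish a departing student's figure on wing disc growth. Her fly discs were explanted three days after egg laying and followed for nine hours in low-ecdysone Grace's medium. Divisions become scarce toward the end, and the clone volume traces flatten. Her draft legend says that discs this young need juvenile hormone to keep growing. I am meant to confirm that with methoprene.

Flat traces cannot tell me that a hormone is missing, and methoprene reportedly does not improve these cultures. I should first address adenosine, which can hold back fly cell division and is normally broken down in the larva. I will put fresh sibling discs straight into her medium with either 8.3 ng/ml adenosine deaminase or vehicle, then score late divisions and volume gain. The supporting evidence is thin, so I need my own comparison. If the enzyme prolongs growth, the legend must change. Failing that, I will examine oxygen, compression and insulin.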